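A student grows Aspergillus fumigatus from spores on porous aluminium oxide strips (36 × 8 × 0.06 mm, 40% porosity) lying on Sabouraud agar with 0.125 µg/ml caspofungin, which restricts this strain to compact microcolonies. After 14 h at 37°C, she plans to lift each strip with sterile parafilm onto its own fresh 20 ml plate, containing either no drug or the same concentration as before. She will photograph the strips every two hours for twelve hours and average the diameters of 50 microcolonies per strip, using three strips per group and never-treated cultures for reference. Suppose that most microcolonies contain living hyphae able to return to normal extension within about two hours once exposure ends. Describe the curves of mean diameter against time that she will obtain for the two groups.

Transferring a culture on a membrane, as with bacteria on filters, ends exposure only if the support is thin, permeable and retains little drug. The first question is therefore whether this strip carries caspofungin across. Its pores hold about 7 µl, containing under 1 ng, which is eventually diluted nearly 3,000-fold. Diffusion into the agar should lower the local concentration by roughly tens of times within two hours. Adsorption would have to create a much larger reservoir to sustain inhibition, which is unlikely because both alumina and caspofungin are positively charged on acidic Sabouraud medium.

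Measuring diameters also assumes discrete colonies. Compact, inhibited microcolonies qualify, but spreading hyphae eventually intermingle. This may limit late measurements, especially in untreated references, without hiding the initial recovery.

Both curves should therefore start at the same small diameter. With continued caspofungin, the mean should rise slowly, because the drug restricts growth without stopping it. The drug-free curve should follow it for about two hours, then steepen, separating clearly by roughly four to six hours. Its slope should approach that of untreated colonies, reduced slightly by any that fail to recover, while its diameters remain below those of untreated cultures of the same age.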